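Leaving out a component removes its presence along with its activity, and either may have caused the result.

A prime editor, which nicks DNA and rewrites it, can silence a reporter by inserting a stop signal. Yet merely directing its nicking enzyme there can lower reporter protein, for unknown reasons. Comparison with an untargeted editor exaggerates editing.

Similarly, mast cells in marrow cultures bind antibodies regardless of specificity. A control tube without those antibodies cannot display this stickiness, so the cells get assigned to the wrong blood lineage. Both controls remove too much.

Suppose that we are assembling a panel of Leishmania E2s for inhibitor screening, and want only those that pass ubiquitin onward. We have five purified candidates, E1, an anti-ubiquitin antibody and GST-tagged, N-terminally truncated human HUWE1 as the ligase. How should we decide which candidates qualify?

Omitting each candidate would likewise remove a whole protein to test one reaction. Transfer corresponds to rewriting or antigen recognition, and a ubiquitin smear to the signal credited to it. An inactive protein could thus enter the panel.

Although evidence is thin and the mechanism unknown, this HUWE1 fragment can produce a smear with an unchargeable E2 variant while the no-E2 lane stays clean. First, therefore, incubate each candidate with E1, ubiquitin and Mg-ATP, without ligase, for up to ten minutes. On a nonreducing gel, look for a thioester about 8.5 kDa above the E2 that vanishes on reduction. Then run the ligase assay beside an equal concentration of folded, unchargeable cysteine-to-alanine mutant. Admit candidates that charge and whose smear requires the catalytic cysteine. If both forms give smears, retest them with a compatible RING ligase.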